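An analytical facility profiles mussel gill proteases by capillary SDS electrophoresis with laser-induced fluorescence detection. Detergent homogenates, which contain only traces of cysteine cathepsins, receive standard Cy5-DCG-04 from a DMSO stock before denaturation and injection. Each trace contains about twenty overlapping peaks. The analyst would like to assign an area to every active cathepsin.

The detector records dye regardless of what carries it. At any migration time, therefore, total signal equals protease signal plus labelled bystander protein. Subtracting an inhibitor-treated trace estimates the first term, but a small difference between two large, noisy values is unreliable. Raising detector gain magnifies both terms.

The remedy is to shrink the second term during labelling. As supplied, the probe is an ethyl ester that homogenates may hydrolyse poorly, and it can produce mostly nonspecific peaks. Its free acid can discriminate better.

Prepare that acid freshly by holding 100 µM probe in 10 mM NaOH and 10% DMSO for one hour, protected from light. Longer exposure risks the epoxide and dye. Add one volume to 99 volumes of homogenate in 50 mM acetate, pH 5.5, with 2 mM DTT. After an hour, denature and inject. Integrate only peaks suppressed by a 30-minute preincubation with 10 µM E-64.

This advantage has not been quantified, so inject ester-labelled samples and their inhibitor controls too. Competed peaks should persist with the acid while the others shrink.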